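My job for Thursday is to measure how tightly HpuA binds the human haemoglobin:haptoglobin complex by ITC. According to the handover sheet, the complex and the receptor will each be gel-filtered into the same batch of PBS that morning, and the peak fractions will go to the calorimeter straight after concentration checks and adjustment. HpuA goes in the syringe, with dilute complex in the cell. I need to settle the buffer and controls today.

Haemoglobin with HpuA makes me check the timetable. I know that millimolar human oxyhaemoglobin and one version of this receptor can cease to bind after both have dialysed overnight without reductant, even in a cold room. It isn't known which of them gives out, so I need to account for how each sample spends its time.

Here, both come off the column in the morning and are titrated straight away. Neither stands overnight in dialysis, so that concern doesn't apply. Using one batch of running buffer also takes care of the buffer match.

I have no reason to add β-mercaptoethanol. Binding to the freshly filtered complex is measurable without it, and it could break the disulphide bonds that hold haptoglobin together.

That leaves the normal housekeeping. I'll save running buffer for dilutions, record both concentrations and inject HpuA into the complex. I'll repeat those injections into buffer alone and subtract them before fitting. I'm going ahead in plain PBS, as the sheet says.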